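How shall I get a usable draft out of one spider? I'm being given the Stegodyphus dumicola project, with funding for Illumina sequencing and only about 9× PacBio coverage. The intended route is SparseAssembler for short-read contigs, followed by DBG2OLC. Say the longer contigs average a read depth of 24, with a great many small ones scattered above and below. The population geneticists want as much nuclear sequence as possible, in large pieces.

Keeping every contig sounds like the way to recover more genome. For this spider with 9× PacBio reads, though, DBG2OLC builds a longer, more contiguous assembly from contigs filtered by length and depth, even with most of them gone.

I'll locate the long-contig cluster on a depth-against-length plot and start with 0.5 to 1.5 times its depth. At 24, I'll retain depths of 12 to 36 and lengths above 300 bp. I won't promise fewer errors, as that remains unproven. The filtered contigs go into DBG2OLC, and all quality-passed short reads go into polishing.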